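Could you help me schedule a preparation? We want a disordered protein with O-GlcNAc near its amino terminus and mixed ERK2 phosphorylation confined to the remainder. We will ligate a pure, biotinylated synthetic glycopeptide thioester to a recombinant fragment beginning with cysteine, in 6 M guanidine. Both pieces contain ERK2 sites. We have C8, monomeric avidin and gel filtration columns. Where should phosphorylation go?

Guanidine might seem a threat, but a disordered protein has no fold to lose.

You are, however, combining a subtle modification with a heterogeneous one, and variation from one source can drown the small difference needed to purify for another. With enzymatically glycosylated tau, C8 enrichment of the sugar disappears after phosphorylation, probably because the phosphoforms mask its retention shift. That tau must be glycosylated and enriched first.

The difficulty requires a product containing both sugar-bearing and sugar-free chains. Every full-length chain of yours will contain the synthetic glycopeptide, so there is nothing to enrich.

Go ahead and phosphorylate the recombinant fragment first, which keeps phosphate off the peptide. Remove ERK2 and ATP, then ligate. Dilute out the guanidine, capture on avidin to discard unligated fragment, and remove spare peptide by gel filtration.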